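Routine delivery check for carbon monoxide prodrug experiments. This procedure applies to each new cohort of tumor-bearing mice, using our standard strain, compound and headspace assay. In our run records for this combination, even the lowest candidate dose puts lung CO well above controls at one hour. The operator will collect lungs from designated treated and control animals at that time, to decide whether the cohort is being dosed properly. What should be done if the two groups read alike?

Treat a flat reading as a probable dosing or assay failure. In some settings, notably CO-116 in immunocompetent mice with breast cancer metastases, effective doses can leave one-hour tissue CO apparently unchanged. That allowance does not apply to this procedure, because our own mice, compound and assay give a clear rise at every candidate dose.

1. Put the cohort's dose comparison on hold, since its animals may not have received the intended amount.
2. Run a tissue-free blank. A high value reveals background that could obscure the expected increase.
3. Run a CO-spiked homogenate. Poor recovery points to leaks, handling losses or a detector fault. Repair the assay if either control fails.
4. Review collection times and vial sealing, because late or leaky samples can lose CO.
5. Check the stock, dilution and injection records, because a sound assay makes underdosing the next suspect.
6. Correct the fault and repeat the check with freshly prepared compound.

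Accept delivery only once treated lungs again show their usual rise over controls.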